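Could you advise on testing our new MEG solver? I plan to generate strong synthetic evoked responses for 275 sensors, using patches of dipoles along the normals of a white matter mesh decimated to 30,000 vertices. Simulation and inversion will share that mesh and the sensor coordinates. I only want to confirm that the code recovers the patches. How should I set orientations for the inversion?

Co-registration is the customary worry, but your shared coordinates remove it.

More interesting is that a surface's geometry will stand in for the direction of current. A stand-in can be off by more than any refinement of it would correct. With real brains, full-resolution or patch-averaged white-surface normals shouldn't be expected to improve fit, probably because their 10° adjustment falls short of the roughly 15° that MEG resolves. Vectors linking white to pial vertices, about 25° away, usually do improve it.

For that to matter, however, the true currents must be able to depart from the normals. Yours can't, because you generate them along those very normals.

Use the ordinary normals of the decimated mesh, fix one dipole at each vertex, compute the lead fields and invert. They are your true model by construction, so there is nothing for a pial surface to add.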